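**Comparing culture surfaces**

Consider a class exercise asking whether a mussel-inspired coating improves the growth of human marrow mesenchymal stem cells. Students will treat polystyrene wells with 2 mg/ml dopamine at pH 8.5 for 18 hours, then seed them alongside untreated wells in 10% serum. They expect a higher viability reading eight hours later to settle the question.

An early lead does not demonstrate faster growth. On thick polydopamine alone, these cells adhere more strongly yet divide less often. Their signal stays above the untreated control for around 12 hours, then lies below it at 24–72 hours. Since laboratories obtain different results, the pattern must be checked locally. Seed no more than about 4,000 cells per well in 96-well plates, and compare blank-corrected signal and DNA content with untreated wells at 6, 24 and 72 hours. Judge growth by cell number, and choose a light coating or a collagen overlay when expansion is the aim.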